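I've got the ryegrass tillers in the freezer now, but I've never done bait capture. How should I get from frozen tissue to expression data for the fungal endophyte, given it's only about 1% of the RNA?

I'd make stranded poly(A) libraries, then capture them with baits against the endophyte's transcripts. Order the baits first, since they take weeks. Ask for 80 to 120 base probes at about twofold tiling, based on the closest Epichloë genome and screened against ryegrass and rRNA. Include your strain's alkaloid genes.

Grind 50 to 100 mg of pseudostem, where the fungus is concentrated, in liquid nitrogen. Use the same segment from at least four independent plants per condition. Extract with a plant column kit plus DNase, aiming for a RIN above 7.

Put 500 ng to 1 µg through oligo(dT) selection, because capture alone can leave substantial rRNA, especially with a scarce eukaryotic target. Use unique dual indexes and minimal PCR. Pool about eight libraries per capture at 100 to 250 ng each, grouping similar fungal loads by RT-qPCR while mixing treatments. Hybridize overnight with adapter blockers, typically at 65°C, keep the washes precisely at temperature, and amplify for about 10 to 14 cycles.

Sequence 10 to 20 million pairs each, align to both genomes together, and analyze the fungal counts alone in DESeq2. Plan on about half the fungal reads being countable. Pilot four samples first, including your least colonized, sequencing some uncaptured library to measure enrichment and bias. The countable and rRNA fractions vary between systems, so check both in the pilot, keeping multimappers, and adjust the depth.

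For only a handful of samples, or if you also want plant expression, skipping capture may be cheaper: 200 million pairs gives about two million fungal pairs.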